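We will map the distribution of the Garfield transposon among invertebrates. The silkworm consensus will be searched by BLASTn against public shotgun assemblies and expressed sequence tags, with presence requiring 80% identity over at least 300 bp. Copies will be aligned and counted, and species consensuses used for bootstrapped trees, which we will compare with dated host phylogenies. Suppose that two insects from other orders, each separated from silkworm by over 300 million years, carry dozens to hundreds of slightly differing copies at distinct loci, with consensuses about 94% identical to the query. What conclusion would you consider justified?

Let's start with what vertical inheritance predicts. A split over 300 million years ago gives us more than 600 million years of combined evolution. Even at a conservative rough rate of a few substitutions per thousand sites per million years, neutral positions would be saturated. We see only about 6% divergence, so we need either a recent common source or an alternative strong enough to close that gap.

Could it be contamination? Silkworm DNA in a public assembly would certainly give us high identity, and a lone contig or expressed tag would be weak evidence. But we have dozens to hundreds of differing copies at distinct loci, with consensuses that differ from the silkworm's. That is the pattern of amplification within a genome. Contamination on that scale should also bring plenty of other foreign sequence, and a look at the flanks would expose it.

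Could selection have preserved the element, with our 80% cutoff picking out the best-conserved piece? A domesticated transposon gene can be conserved, but it is usually a single locus, and its synonymous sites still diverge. We would need extraordinary nucleotide-level constraint across a dispersed family. The cutoff hides distant relatives, which makes absences uncertain, but it cannot create 94% identity over hundreds of bases. Building consensuses cannot do so either, since each roughly reconstructs the element that amplified in that species. Comparing synonymous divergence with that of host orthologues would put a number on the contrast.

We are therefore justified in concluding that Garfield moved horizontally among these lineages, long after they separated, and then multiplied in the recipient genomes. We cannot say that silkworm was the donor or that transfer was direct, and the direction, vector and exact number of events remain open.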